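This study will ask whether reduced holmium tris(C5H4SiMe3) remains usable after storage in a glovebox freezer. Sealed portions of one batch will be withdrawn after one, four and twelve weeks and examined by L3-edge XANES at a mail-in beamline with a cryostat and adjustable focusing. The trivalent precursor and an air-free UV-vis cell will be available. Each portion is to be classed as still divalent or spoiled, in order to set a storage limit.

Portions will be classified chiefly by the shape of the rising edge. Reduction of this complex places an electron in 5d and lowers the white line by only about 0.5 eV. A criterion based on the 7–8 eV shift that accompanies 4f filling would class even fresh material as spoiled. The precursor, however, has a shoulder 2–3 eV below its white line that the reduced complex lacks.

Each shipment will contain the stored portion, the precursor and a 1:1 mixture of the two. We will record the portion's UV-vis spectrum before dispatch. All three will be scanned against the same calibration foil. To limit oxidation during measurement, we will specify an unfocused beam, vacuum and a temperature of 8–100 K, all applied together.

Second derivatives will be calculated on one energy grid with one smoothing setting. We will first locate the precursor's extra minimum near 8073 eV and confirm that it is weaker in the mixture. Only then will we score it as present or absent in the stored portion. The score will not be converted into a purity, since material without a visible minimum can still hold some Ho(III).

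Two controls will follow in order. First, scanned material will be returned without air contact and its UV-vis spectrum compared with the earlier one. Survival will be judged approximately, given transfer losses, scattering by diluent and the invisibility of insoluble products. Second, some measured material will be exposed to air and rescanned to confirm a rise of about 0.5 eV to the trivalent position. Air may yield something other than the precursor, so the minimum will serve as a rough indicator of air damage only if this exposure produces it.

A portion will pass as predominantly Ho(II) if it lacks the minimum and both controls agree. We will set the storage limit at the longest interval up to which every portion passes.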